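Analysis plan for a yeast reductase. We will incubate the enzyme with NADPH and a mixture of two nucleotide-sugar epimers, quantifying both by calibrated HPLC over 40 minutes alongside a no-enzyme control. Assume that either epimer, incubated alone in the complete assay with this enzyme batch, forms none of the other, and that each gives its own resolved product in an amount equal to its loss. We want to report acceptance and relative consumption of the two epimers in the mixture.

Substrate depletion will be the primary measure. That measure can mislead in epimerase-generated mixtures, where peaks for unused epimers can decline as the true substrate is consumed, even after ultrafiltration. Under those conditions, acceptance has to be established from products.

Here the epimers do not interconvert in the complete assay, which includes the reductase preparation, and each loss is matched by a separate product. Neither peak can therefore be falling by feeding the other. No additional epimerase removal or simplified mixture is needed.

We will convert peak areas to concentrations using each epimer's calibration curve. At every time point, consumption will be calculated as the concentration in the no-enzyme control minus the concentration in the reaction. Initial rates will come from the early linear portion of each curve, with variation estimated from independent replicate reactions. We will state the starting concentrations, since relative consumption depends on them.

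Each epimer whose depletion clearly exceeds that of the control will be reported as a substrate, together with its rate of consumption in the mixture.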